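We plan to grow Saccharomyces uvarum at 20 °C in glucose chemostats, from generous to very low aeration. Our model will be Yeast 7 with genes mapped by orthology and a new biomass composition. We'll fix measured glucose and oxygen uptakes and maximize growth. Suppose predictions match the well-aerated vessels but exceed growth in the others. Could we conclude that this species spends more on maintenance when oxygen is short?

You would be reading physiology from the gap between a measurement and an optimum, just where a new constraint starts to bind. An optimizer gets around a shortage by every route it has been given, including routes that exist only through annotation errors. These can add almost nothing while the resource is plentiful, so agreement there doesn't clear them.

Your parent model has a known example. In Yeast 7, a loop through r_1117, a mitochondrial aspartate transport reaction without known literature support, inflates growth at high glucose-to-oxygen ratios, probably by providing energy without respiration. Mapping genes by orthology could easily carry it over. That is only a suspicion for your version, but if it holds, the extra maintenance would be an invented expense that cancels a modeling error.

So the conclusion wouldn't yet follow. Find the reaction, by its equation if the identifiers have changed, and set its bounds to (0, 0) in every condition, keeping the genuine aspartate-glutamate exchanger. Plot predicted minus measured growth against the glucose-to-oxygen uptake ratio, with and without the block. If you have inherited the fault, the excess should shrink at high ratios while the good predictions hardly move. Should any remain, hold growth at its optimum in the worst condition, minimize total absolute flux, and check surviving loops against their proteins' documented functions. Estimate maintenance only after that.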